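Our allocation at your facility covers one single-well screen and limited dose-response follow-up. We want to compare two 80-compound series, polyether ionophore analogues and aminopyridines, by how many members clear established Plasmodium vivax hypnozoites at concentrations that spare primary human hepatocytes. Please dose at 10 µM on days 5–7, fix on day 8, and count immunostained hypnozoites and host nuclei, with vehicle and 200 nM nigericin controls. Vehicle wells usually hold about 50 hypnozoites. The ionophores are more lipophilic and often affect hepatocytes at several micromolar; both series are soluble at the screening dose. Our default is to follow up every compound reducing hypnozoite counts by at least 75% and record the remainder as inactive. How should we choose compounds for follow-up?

Counting noise first. With about 50 hypnozoites per well, your cutoff is 12 survivors. A compound clearing 90% leaves about five and one clearing half leaves about 25, so sampling should mostly blur borderline cases. Both series are soluble, so precipitation won't skew things either.

What about slow killing? A dying hypnozoite could still stain on day 8, and nigericin only shows that fast clearance is detectable. So a negative means "not cleared by day 8", which narrows the claim but still allows a comparison.

Now the host cells. Hypnozoites live inside hepatocytes, so stripping the monolayer can look like a cure. Your default would then spend the follow-up on whatever is most toxic. We could drop wells with low nuclear counts, but think about an ionophore that clears parasites at 200 nM and kills hepatocytes at 5 µM. That's exactly what you want, yet at 10 µM it looks like a plain poison. And a damaged well that retains stained parasites isn't a trustworthy negative either. Since the ionophores often affect hepatocytes below your screening dose, these ambiguous wells should fall mainly in that series. Counting them as hits would inflate its score, while discarding them would deflate it.

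Could we screen lower? We'd then miss aminopyridines that need 10 µM, so the lower doses belong in the follow-up.

So run the screen as specified, but choose using both counts. With hepatocytes intact, call at least 75% reduction a provisional hit and the rest inactive under these conditions. Call every host-damaged well unresolved, whatever its parasite count. Confirm the provisional hits, and give the unresolved compounds a short downward series, say 2, 0.4 and 0.08 µM. If they won't all fit, sample them randomly within each series and report estimated totals with uncertainty, never scoring untested ones as inactive.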